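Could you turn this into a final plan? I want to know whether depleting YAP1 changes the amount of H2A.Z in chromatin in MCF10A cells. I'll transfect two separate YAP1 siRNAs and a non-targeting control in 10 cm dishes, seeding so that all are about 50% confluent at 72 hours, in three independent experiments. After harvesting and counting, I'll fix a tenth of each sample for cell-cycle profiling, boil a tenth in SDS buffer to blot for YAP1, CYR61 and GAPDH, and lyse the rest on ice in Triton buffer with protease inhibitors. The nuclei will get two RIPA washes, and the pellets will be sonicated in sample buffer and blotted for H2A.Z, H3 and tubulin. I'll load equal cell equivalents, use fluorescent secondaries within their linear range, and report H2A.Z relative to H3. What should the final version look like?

Your design fits the question, and the step that most deserves scrutiny is the RIPA wash. RIPA disrupts nuclei, and H2A.Z–H2B dimers leave chromatin more readily than H3, so selective extraction could distort your ratio. However, standard RIPA has only about 150 mM salt, and its small amount of SDS is largely held in mixed micelles with the other detergents. I would expect nucleosomal histones to stay with the unsheared DNA, and you sonicate only after washing. The pellet may be sticky, but losing some of it should remove H2A.Z and H3 together, which your normalization handles.

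Cell density could also mislead you, because crowded MCF10A cells inactivate YAP1 and would narrow the difference between control and knockdown. Harvesting every condition at about 50% confluence addresses that, and CYR61 will show whether YAP1 output actually fell. Two separate siRNAs make an off-target explanation much less likely if they agree, while tubulin reports cytoplasmic carryover.

The likeliest interpretive risk is that YAP1 depletion causes G1 accumulation, which could shift H2A.Z relative to H3 because their deposition depends differently on replication. Your cell-cycle aliquot will show whether that explanation is in play. It would affect how directly you could attribute the change to YAP1, but the measured change would still be real. A flat result would likewise speak only to bulk abundance, leaving redistribution among genes possible.

Run the protocol as you wrote it as your final version. Express each H2A.Z/H3 ratio relative to the non-targeting control from the same experiment, and show all three experiments alongside their cell-cycle profiles. If both siRNAs lower YAP1 and CYR61 and consistently move the ratio in the same direction, you can conclude that YAP1 depletion changes the amount of H2A.Z in chromatin.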